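Six bases can be enough to spoil a splicing control. If a motif that short lurks in your neutral insert and suppresses a splice site, every comparison shifts. Put in a sequence that does nothing whatever, and you will announce an enhancer.

Now take an antiviral coating on steel. During prolonged wet contact, the naked metal can deplete recoverable virus so well that an active coating scores zero, or worse. Both references have already pulled the measurement down, flattering whatever is left alone and hiding whatever pulls the same way.

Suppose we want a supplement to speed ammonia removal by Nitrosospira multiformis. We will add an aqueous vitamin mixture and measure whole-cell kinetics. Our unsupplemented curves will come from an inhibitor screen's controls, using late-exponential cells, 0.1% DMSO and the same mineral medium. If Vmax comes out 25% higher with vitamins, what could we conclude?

Our screen control is the insert with the hidden motif, and the vitamins may be the sequence that does nothing. If solvent takes a fifth off the reference, perfectly ordinary cells come out 25% faster. We could be buying vitamins for no benefit.

And a fifth is plausible. At 0.1%, DMSO can lower apparent Vmax, and Km with it, by roughly 10% to a third, even though the cells grow normally. This organism appears more sensitive than Nitrosomonas europaea. We don't know the mechanism, and labs report different outcomes, so you can't apply a standard correction. You have to check.

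Take four independent washed cultures and split each three ways: nothing added, DMSO, and vitamins. Run complete substrate curves side by side. Credit the vitamins only if they beat the cells with nothing added.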